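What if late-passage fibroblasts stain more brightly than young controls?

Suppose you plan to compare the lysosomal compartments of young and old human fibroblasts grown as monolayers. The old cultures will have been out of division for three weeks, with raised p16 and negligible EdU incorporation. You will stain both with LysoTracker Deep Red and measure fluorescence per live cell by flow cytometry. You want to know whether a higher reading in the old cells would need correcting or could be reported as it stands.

Compare the old cells with young controls stained in the same session, and accept a reproducible increase as the expected result. Senescent cells expand their lysosomes and commonly take up more of this dye.

The expectation of a rise misleads in a different setting, when fluorescence is totalled over live LNCaP or VCaP spheroids after two or four days of drug treatment, respectively. That total falls with dose and usually follows ATP, even with a drug capable of inducing senescence. Your cultures will already be senescent, and you will measure cells individually, so the ordinary interpretation applies.

1. Feed both cultures on the same schedule, and keep the young controls subconfluent and dividing. Prepare independent cultures of each for replication.

2. Stain both with the same dye concentration for the same time, following the supplier's instructions for cultured cells. Use one batch of staining medium.

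3. Keep an unstained sample of each population, because senescent cells tend to have more autofluorescence.

4. Detach the cells gently, add a dead-cell stain in a separate channel and run them promptly. Keep the delay between staining and acquisition similar for all tubes.

5. Gate on live single cells. Make the scatter gates wide enough to retain large senescent cells, and use one set of detector settings that keeps the brightest cells on scale.

6. Subtract each population's unstained median from its stained median. Divide the corrected value for old cells by that for young cells, and summarise this fold change across replicates.

If the old cells remain brighter after this routine background subtraction, there is no fault to fix. Report the increase as greater lysosomal staining per cell, consistent with the enlarged lysosomal compartment of senescent fibroblasts.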